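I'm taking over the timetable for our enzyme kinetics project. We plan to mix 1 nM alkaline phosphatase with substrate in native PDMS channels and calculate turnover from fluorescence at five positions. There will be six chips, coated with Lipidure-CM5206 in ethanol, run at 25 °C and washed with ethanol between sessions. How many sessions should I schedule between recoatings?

A recoating interval presumes that there is protection at the start. Yet we'd be leaving a polymer on a surface that its solvent barely swells, with no reaction to fasten it. Material deposited that way probably never gets a proper grip.

If our PDMS is effectively bare, enzyme will leave the stream and collect on the walls. Should it lose activity there, I'd underestimate turnover. Should it stay active, it could accumulate and inflate later rates. Recoating more often by the same method needn't cure either problem.

So the recipe comes before the calendar. From pure ethanol, this polymer can leave protein adsorption near untreated levels within a three-hour run. At 0.5 wt% in ethanol/chloroform, 1:9 by volume, it gives blocking that survives several rounds of ethanol washing and heat sterilisation, probably because the swollen PDMS closes around the chains. I'll book hood time for a brief coating, followed by overnight venting and vacuum until the mass is steady. Those durability findings concern albumin, so I'll measure enzyme recovery and substrate-only background after each wash on one chip, and set the interval from that.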